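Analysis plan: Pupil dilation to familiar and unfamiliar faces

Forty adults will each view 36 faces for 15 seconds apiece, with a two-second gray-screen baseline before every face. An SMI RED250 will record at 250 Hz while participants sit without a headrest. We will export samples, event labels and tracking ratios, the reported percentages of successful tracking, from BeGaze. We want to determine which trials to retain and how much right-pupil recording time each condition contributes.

Recording time will be counted from raw samples. Multiplying the ratio by duration overstates it in many head-free RED250 trials, because BeGaze labels long gaps as blinks and does not treat them as lost. A ratio close to 100% can accompany the loss of about a third of one eye's signal.

Before any smoothing or interpolation, we will count right-eye samples with positive diameter and no blink label in every trial and baseline. Dividing by 3,750 and 500, respectively, will give coverage. We will also record each period's longest blink.

If ordinary blinking accounts for the differences from the ratio, we will use an 80% ratio screen and standard blink removal. Otherwise, we will also exclude trials with blinks exceeding 5,000 ms, review coverage for accumulated shorter gaps, and require baselines with at least 200 valid samples and no blink exceeding 500 ms. We adopt these as working values without claiming they are ideal. Zeros, blinks and 100 ms flanking each blink will be removed.

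We will budget for losing more than a third of ratio-passing trials, and report usable seconds and each rule's exclusions by condition.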